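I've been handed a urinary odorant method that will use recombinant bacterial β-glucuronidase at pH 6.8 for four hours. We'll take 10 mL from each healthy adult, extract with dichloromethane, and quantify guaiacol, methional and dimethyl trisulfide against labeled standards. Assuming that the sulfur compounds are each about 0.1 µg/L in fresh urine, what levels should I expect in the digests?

I'm being asked what comes out of an incubated mixture whose ingredients I only partly know. The easy approach is to sort analytes by whether they carry the group that the intended reaction uncovers. But that sorting ignores every indirect route, so a compound filed under "won't change" may still increase a great deal.

Guaiacol would go in my rising pile, and the two sulfur compounds in the other. If that's wrong, their standards will be swamped and I'll lose the first batch above the curve.

It is wrong for urine treated with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours, where methional goes up about elevenfold and the trisulfide about sixteenfold. The cause is unknown. Sulfatase activity or secondary reactions might contribute, so my different enzyme and shorter incubation could give much less. I can only suspect a rise, and should be ready for anything from 0.1 to a few µg/L.

Since functional groups can't settle this, measured release has to set my spikes. I'll run several individual urines with and without treatment. After incubation, replicate digests will get 1, 4 or 16 ng of each sulfur standard, read against analyte-to-standard ratios of 1:5 to 5:1. Whichever spike comes closest to 1:1 for each compound will be the basis of a separate mixture for treated samples.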